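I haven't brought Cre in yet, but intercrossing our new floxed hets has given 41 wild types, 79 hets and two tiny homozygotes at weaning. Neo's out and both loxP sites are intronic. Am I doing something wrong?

Your breeding is fine, but the floxed allele itself is very probably damaging the gene. You would expect about 40 homozygotes, and having just two, both runted, points to a severe hypomorph or a null. The clean 1:2 ratio of wild types to hets argues against homozygotes being miscalled.

Most likely, a loxP site or the leftover FRT scar disrupts something in the intron. Check whether either sits within roughly 100 to 200 bases of an exon, where it could affect splicing, or in a conserved or promoter-proximal region. Next is a targeting error, such as an exon mutation, deletion or duplicated donor, which short genotyping PCRs can miss. A linked mutation from the ES cells or editing comes third, and moves up if true nulls are known to be healthy.

Those two homozygotes are your quickest answer, so have the vet look at them and plan to collect tissue before you lose them. Confirm their genotypes, compare protein and RNA with wild-type littermates, and run RT-PCR across the floxed exons to look for missplicing. Meanwhile, sequence the whole allele to beyond both homology arms, ideally with long reads, and check copy number. Low or misspliced transcript from a correctly built allele implicates the insertion sites, while normal sequence and expression suggest a linked mutation. For more material, collect embryos around E12.5 and E18.5, which also helps date the losses.

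If the placement is at fault, remake the allele with the sites moved, or look for a repository version. For a targeting error, try an independent founder or clone. Backcrossing only helps with a separate mutation, and slowly if it is close. I would keep the hets going but hold off on Cre crosses, because your Cre-negative controls would already be mutants.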